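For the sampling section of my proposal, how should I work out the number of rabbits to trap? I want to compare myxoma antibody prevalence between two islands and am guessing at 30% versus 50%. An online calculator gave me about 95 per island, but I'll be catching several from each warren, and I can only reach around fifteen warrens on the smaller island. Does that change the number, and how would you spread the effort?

Yes, it raises the number, because warren mates share exposure. I'd budget for about 180 per island.

1. Multiply your 95 by the design effect, 1 + (m − 1) × ICC, where m is rabbits per warren and ICC is the within-warren correlation.
2. Assuming an ICC of 0.1, fifteen warrens of twelve give an effective sample of 86.
3. On the larger island, 45 warrens of four give 138, bringing overall power slightly above 80%.

Extra warrens help more than extra rabbits per warren. Show ICCs of 0.05 and 0.2 too, acknowledging that power falls to roughly 70% at 0.2, and allow for warren in the analysis. Trap both islands in the same season and record age, since youngsters may carry maternal antibody.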